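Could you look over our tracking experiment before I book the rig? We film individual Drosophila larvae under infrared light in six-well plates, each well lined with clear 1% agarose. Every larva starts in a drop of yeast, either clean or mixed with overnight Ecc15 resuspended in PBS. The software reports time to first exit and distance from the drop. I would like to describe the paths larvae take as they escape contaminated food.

Line the wells with LB agar and adjust your lighting to suit it. Agarose images well, but it may leave you with no escapes to track. Stationary-phase Ecc15 seems to need nutrients from beneath the drop to become aversive, even when surrounded by yeast.

Let each drop sit on the LB for half an hour at room temperature, then introduce the larva and film for at least 2.5 hours. Keep your clean drops on LB too, and run a few contaminated agarose wells alongside to check the substrate effect in your rig.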